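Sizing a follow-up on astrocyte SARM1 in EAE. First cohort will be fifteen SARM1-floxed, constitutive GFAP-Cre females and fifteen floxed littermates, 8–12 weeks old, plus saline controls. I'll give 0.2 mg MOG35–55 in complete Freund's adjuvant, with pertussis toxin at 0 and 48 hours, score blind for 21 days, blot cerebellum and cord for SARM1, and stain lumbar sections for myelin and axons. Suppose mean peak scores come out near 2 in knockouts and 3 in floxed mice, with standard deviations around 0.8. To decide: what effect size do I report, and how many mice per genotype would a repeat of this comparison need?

The final number begins with recombination. Constitutive GFAP-Cre can act in neural progenitors, so deletion may extend to neurons and oligodendrocytes, depending on the line. This is credible and matters biologically, because neuronal SARM1 drives axon degeneration. Cerebellum and cord blots pool all cell types and cannot locate the loss. However, a repeat using the same genotypes would carry the same deletion pattern. The concern therefore limits attribution to astrocytes without changing the measured difference or the sample size.

Next, tissue injury becomes a clinical score, and each animal's course is reduced to its peak. Duration and recovery are left behind, and the scale is ordinal. Means of 2 and 3 are away from its limits, however, so a normal approximation is reasonable for planning. Mice that never sicken or reach a humane endpoint should remain in the analysis under a preset rule. Saline controls do not enter this contrast.

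Finally, the peaks become an effect estimate. The difference is 1.0 point, with a standard error of 0.8 × √(2/15), or 0.29. Dividing the difference by the pooled standard deviation gives 1.25. Sampling uncertainty is appreciable here: a true standardised effect of 1.0 would require 17 mice per group for 80% power, and 0.8 would require 26.

Report a 1.0-point reduction in mean peak score (95% confidence interval about 0.4–1.6), with Cohen's d of 1.25, or Hedges' g of about 1.22. Describe it as the effect of GFAP-Cre-mediated SARM1 deletion. At two-sided α = 0.05, a repeat needs about 12 immunised mice per genotype for 80% power, or 15 for 90%. Fifteen per genotype is a sound choice for the observed effect, while 17–20 allows for some overestimation, losses or a rank-based test.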